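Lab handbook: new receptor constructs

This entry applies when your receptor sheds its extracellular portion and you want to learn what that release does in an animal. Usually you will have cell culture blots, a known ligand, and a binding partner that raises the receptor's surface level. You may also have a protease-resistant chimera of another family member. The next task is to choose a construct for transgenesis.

1. Locate your receptor's own cut using tags at both ends and deglycosylated fragments sized against truncations. Designs need not transfer: Robo1's protective Frazzled swap leaves Robo3 cleaved and abolishes detectable RPTP69d binding.
2. Test the suspected protease by inhibition and knockdown, since relatives may use different enzymes.
3. Make several small edits at the site, because replacing whole domains risks removing partner contacts.
4. Quantify fragment/(fragment + full-length) with the intracellular tag at equal expression. Demand a clear drop and less ectodomain in the medium, so that two readouts support resistance.
5. Co-immunoprecipitate ligand and partner, because losing either can imitate a requirement for shedding.
6. Measure surface/total receptor with and without the partner. Insist on a wild-type increase, since a mutant can reach the surface yet escape regulation.
7. Advance only constructs that pass everything, then recheck cleavage in tissue, where processing may differ. If none passes, draw no conclusion about shedding alone.

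These are proposed precautions based on one chimera in culture, so let your own controls decide.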